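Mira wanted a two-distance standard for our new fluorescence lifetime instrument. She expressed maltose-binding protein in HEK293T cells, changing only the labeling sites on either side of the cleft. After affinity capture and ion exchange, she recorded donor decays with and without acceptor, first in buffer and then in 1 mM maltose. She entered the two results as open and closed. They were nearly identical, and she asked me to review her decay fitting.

Matching decays arise when both samples hold the same conformation. From these cells, the protein can emerge already closed, apparently around a host ligand that survives washing and ion exchange. Maltose's micromolar affinity says little about how another ligand leaves. Mira's "open" distance could therefore be about 8 Å too short, and refitting will not repair that.

I recommend remaking the construct with W340A, which weakens the pocket and restores switching. Its maltose Kd is about 280 µM, so occupancy, [L]/(Kd + [L]), reaches only 78% at her present concentration. She should titrate and use 10 mM, which gives 97%.

She should also add a pair behind the hinge, which lengthens on closure. In each state, she can calculate E = 1 − τ(with acceptor)/τ(without acceptor) from amplitude-weighted lifetimes, correcting with a construct lacking the acceptor site. Buffer counts as open only once the pairs show opposite, saturable responses of roughly the predicted size.

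The evidence for carryover is limited and the ligand is unidentified, so she should run her original protein alongside the mutant.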